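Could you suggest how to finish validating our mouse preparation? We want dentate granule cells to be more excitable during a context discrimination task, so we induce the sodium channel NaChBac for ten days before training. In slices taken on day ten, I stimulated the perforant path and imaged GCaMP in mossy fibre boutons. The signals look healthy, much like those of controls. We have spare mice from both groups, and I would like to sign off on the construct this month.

Before signing off, count spikes on day ten. Over days of channel expression, bouton calcium can return to normal in neurons that barely fire. Slow NaChBac depolarisations probably open calcium channels, and local compensation may boost that influx.

Patch about ten granule cell somata per group, in vivo if feasible, using identically induced mice without NaChBac as controls. From a common holding potential, inject one-second steps in 10 pA increments, extending the range until controls fire reliably. Plot firing rate against current, and compare peak rate and input resistance. Count only fast, narrow spikes, keeping plateaus longer than 100 ms in a separate tally. Confirm the slow inward current in voltage clamp.

Accept the construct if the same current produces more spikes. If it produces fewer, choose another tool, however healthy the boutons look. Should patching prove impossible, average evoked ΔF/F over all labelled cell bodies, including silent ones.

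The evidence for this mismatch comes from fly Kenyon cells. NaChBac does excite some other neurons, so your recordings must decide.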